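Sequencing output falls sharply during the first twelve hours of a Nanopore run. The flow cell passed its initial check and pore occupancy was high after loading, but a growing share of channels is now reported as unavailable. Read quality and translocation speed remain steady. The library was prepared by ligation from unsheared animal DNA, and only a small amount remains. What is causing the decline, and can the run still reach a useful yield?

The pores are most likely becoming blocked by long DNA, which is common with unsheared libraries. Much of that capacity is usually recoverable with a nuclease wash, so a useful yield is still realistic. Steady speed and quality argue against fuel depletion or temperature trouble, and high initial occupancy argues against underloading.

Because the wash digests any library left on the flow cell, save the loaded library first. Pause the run, draw it back out following Oxford Nanopore's library recovery protocol, and keep it cold, using wide-bore tips where the protocol allows. Then use the Flow Cell Wash Kit with its one-hour incubation, reprime, and reload the recovered library, topped up with your remainder. Avoid introducing air, which destroys pores permanently.

The next pore scan is the test. A substantial rebound confirms DNA blocking. Little recovery points to extraction contaminants or permanent pore loss, in which case the library is better used on another flow cell, after a bead cleanup if you can afford the loss.

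Expect blocking to recur, and budget for less than your first twelve hours' yield from each reload. With little library, one adequate load is better than several thin ones. If that leaves you short, prepare more from DNA sheared to about 20 to 30 kb, which usually blocks less and provides more molecules per nanogram, at the cost of the longest reads.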